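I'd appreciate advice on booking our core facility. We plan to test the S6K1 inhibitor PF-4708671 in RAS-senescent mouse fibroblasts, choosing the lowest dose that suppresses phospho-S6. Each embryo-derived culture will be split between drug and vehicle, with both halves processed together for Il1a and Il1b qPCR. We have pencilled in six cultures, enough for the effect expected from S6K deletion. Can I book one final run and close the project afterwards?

Differences between embryos would normally be the first concern, but splitting each culture takes care of baseline variation. Your timetable depends more on an assumption that a chemical block will match a genetic loss once a marker responds. A marker establishes that one activity has fallen. Other outputs may respond differently, so a schedule built on the genetic effect can end before there are enough samples to see the chemical one.

For you, deletion supplies the expectation and phospho-S6 supplies the dose, while nothing yet ties that dose to the transcripts. The likely error is too few cultures, leaving an inconclusive result just as the project closes.

There is a concrete reason for suspicion. In RAS-senescent human fibroblasts, LY2584702 suppresses phospho-S6 with only a small effect on IL1A and IL1B, whereas knockdown of either S6 kinase lowers cytokines and mostly spares phospho-S6. This is unexplained, and your compound and species both differ, so only a pilot can tell you whether it carries over.

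Book two sessions, and treat the six cultures as that pilot. Add combined S6K1/2 knockdown and an mTOR inhibitor, which should show whether the transcripts can be lowered in your hands. Until you have numbers for your compound, assume about a 20% reduction, or 0.32 cycles, and allow for none. From the standard deviation s of the paired ΔCt differences, size the second session at about 9.5(s/0.32)² + 3 pairs, roughly 26 if s is 0.5. If you can't supply that many, agree now that the goal is a confidence interval narrow enough to rule out a large effect.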